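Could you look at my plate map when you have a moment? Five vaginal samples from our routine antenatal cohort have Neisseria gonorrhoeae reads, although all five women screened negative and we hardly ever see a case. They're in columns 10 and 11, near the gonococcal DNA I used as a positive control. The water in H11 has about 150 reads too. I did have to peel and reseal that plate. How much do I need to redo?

You probably need to redo just that end of the plate, from the PCR onwards. I don't have the map itself, but the positions you describe, the reads in the water and the resealing all point to spillover from your positive control. Five missed infections clustered there in a low-prevalence cohort would be very unlikely.

First, check that the reads in the five samples and H11 match the control's ASV, and plot that ASV's counts across the whole plate. Counts that fall away from the control would support spillover and show how far it went. Look at what else is in H11, too. If it contains Lactobacillus or Gardnerella, material also moved between samples, which is much harder to spot in vaginal profiles.

If the problem is local, remake columns 10 and 11, plus any other wells bordering the control, from the original extracts with fresh reagents and two or three water blanks. Redo the whole plate if the control ASV turns up in distant wells or the water has appreciable vaginal reads. You only need to re-extract if the plate you peeled held your stock DNA, or the extracts otherwise prove contaminated. Simply deleting the gonococcal reads would leave any other transfer in place.

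Clean repeats settle it, and the women stay classified as negative. If any sample remains positive, test a fresh extract with a validated gonococcal NAAT, since short 16S reads don't reliably separate Neisseria species, and pass any confirmed result to the study clinician.

For the rerun, swap the gonococcal DNA for a dilute mock community of organisms you wouldn't expect in the vagina, and add it last, with a blank beside it. Spin the plate down before peeling, and always use a fresh seal.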